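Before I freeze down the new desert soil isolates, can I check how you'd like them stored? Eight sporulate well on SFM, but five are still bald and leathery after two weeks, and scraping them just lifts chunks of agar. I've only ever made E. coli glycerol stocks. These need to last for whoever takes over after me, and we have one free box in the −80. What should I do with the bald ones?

Freeze the bald ones as mycelium in 20% glycerol, which keeps for years at −80. Crush a colony in a little sterile medium (some agar is fine) and inoculate 20 mL of TSB or ISP2 in a baffled flask, or one with a spring. Shake at 28 to 30 °C until well grown but not lysing, usually three to seven days. Pellet, resuspend in about 5 mL of sterile 20% glycerol, break up the clumps and freeze 1 mL portions in screw-cap cryovials.

For the eight sporulators, rub the spores into sterile water, filter through sterile cotton wool, pellet and resuspend in 1 to 2 mL of 20% glycerol. Five vials per bald strain and four per sporulator uses 57 slots, so one box will do. Mark one of each as an untouched master, and treat mycelial vials as single use because they tolerate refreezing poorly.

Revive a vial of each after a week to check growth and purity, and keep the plates until they pass. Meanwhile, try the bald five on oatmeal agar or ISP4 for three to four weeks, as they may yet sporulate. Leave your successor a box map with each strain's origin, freezing date, stock type, growth medium and a plate photo.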